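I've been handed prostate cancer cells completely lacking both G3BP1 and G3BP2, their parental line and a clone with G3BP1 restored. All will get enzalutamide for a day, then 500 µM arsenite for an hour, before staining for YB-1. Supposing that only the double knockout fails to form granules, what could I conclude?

One strong stimulus makes me pause, because a response driven to its limit can conceal a partial loss. That happens with androgen receptor knockdown, which merely delays granules. Its effect shows at 30–60 minutes with enzalutamide plus about 20 µM arsenite, and is lost above 100 µM, probably because severe stress overrides a helper.

Concealment requires enough machinery left to finish the job, though. These cells have entirely lost the essential nucleators of arsenite-induced granules, and such factors can be tested at conventional doses. I'll run 500 µM for an hour as planned. If the parent and restored clone form granules and the knockout doesn't, I can conclude that assembly requires G3BP under these conditions.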